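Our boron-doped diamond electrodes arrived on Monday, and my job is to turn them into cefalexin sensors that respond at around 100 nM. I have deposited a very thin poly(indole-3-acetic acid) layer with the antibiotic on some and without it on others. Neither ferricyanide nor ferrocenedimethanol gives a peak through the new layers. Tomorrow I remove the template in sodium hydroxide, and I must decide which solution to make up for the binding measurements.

Neutral ferrocenedimethanol appeals because the carboxylates won't repel it. Yet today's blocking says nothing about tomorrow's thinner, leakier layer, which will barely impede it, or hexaammineruthenium either. Filling the cavities would hardly change their currents. I need a probe that remains hindered, so I'll make 10 mM ferricyanide in pH 7.4 phosphate buffer. After extraction, I'll look for substantial but incomplete recovery toward the bare peak. I'll then judge success by the fractional drop on rebinding, (I₀ − I)/I₀, against the non-imprinted electrodes, however modest the baseline looks.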